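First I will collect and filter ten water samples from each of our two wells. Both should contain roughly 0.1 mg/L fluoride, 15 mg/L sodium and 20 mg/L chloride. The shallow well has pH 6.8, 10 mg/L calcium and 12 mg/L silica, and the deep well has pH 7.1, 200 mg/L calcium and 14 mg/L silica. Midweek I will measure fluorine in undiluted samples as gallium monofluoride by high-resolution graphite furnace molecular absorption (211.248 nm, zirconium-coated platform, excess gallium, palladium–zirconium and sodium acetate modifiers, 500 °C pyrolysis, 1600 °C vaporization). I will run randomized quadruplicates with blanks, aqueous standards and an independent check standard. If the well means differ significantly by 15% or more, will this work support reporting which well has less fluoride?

At 0.1 mg/L, fluoride is about 5 µM, while calcium is 0.25 mM in the shallow well and 5 mM in the deep one. We might first worry about calcium fluoride precipitating before midweek or being filtered out. Even in the deep water, though, calcium times fluoride squared is over a hundred times below the solubility product, so it should stay dissolved.

Chloride can tie up gallium, and sodium and silica can affect fluorine's behavior during heating. But gallium is in excess, the modifier supplies sodium to everything, and all three are nearly equal between the wells. They are unlikely to create a 15% difference.

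Calcium needs another look once the droplet dries, because solubility no longer protects us. The deep sample leaves roughly a thousand calcium atoms per fluorine on the platform, against fifty for the shallow sample. Calcium fluoride survives 500 °C easily and is not very volatile at 1600 °C. Fluorine that does vaporize can also form calcium monofluoride, whose bond is nearly as strong as gallium monofluoride's. Either route removes fluorine from the molecule we measure. Excess gallium helps, but we cannot assume it wins equally across a twentyfold calcium difference. The deep well could therefore read low even if both contain identical fluoride.

Our controls would not reveal this. Blanks, aqueous standards and a check standard without matching calcium can all look perfect, and background correction cannot restore molecules that never formed. All ten deep samples share the same bias, so replication would only make a false difference more statistically convincing.

As it stands, the work would not support naming the lower-fluoride well, particularly if that appears to be the deep one. Calcium suppression is likely and could plausibly exceed 15%, although we cannot calculate its size. We should calibrate each well's water by fluoride standard additions, staying within the linear range, and report a difference only if it remains significant and at least 15% after that correction.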